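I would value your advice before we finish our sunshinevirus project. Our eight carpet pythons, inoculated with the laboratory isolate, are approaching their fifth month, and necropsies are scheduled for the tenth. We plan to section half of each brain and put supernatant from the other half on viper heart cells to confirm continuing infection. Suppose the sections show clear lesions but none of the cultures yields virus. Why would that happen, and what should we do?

You should expect that outcome. In carpet pythons about 4–12 months into this infection, lesions are most consistent in the brain, yet routine brain culture yields no virus. Liver and kidney often yield it, and oral-cloacal swabs with high loads do too. Your present design would make infected animals look negative.

The reason has not been settled. One untested idea is that the immune response causes part of the injury, leaving lesions with little virus in them. Another is that virus persists there and the culture method misses it. Both lead to the same plan.

1. Change your necropsy culture specimens to liver and kidney, either pooled or separate. Moving away from brain is the change that matters most.

2. Begin weekly oral-cloacal swabbing now, placing each swab in 3 mL of sterile phosphate-buffered saline. Recovery from swabs is established for roughly the first eight months, so do not wait until the tenth. Swabs can yield virus from a snake whose organs later give nothing.

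3. Test each sample by quantitative PCR (qPCR), and choose the high-load ones for culture.

4. Pass the chosen fluid through a 0.45 µm filter to limit contamination before it reaches the cells. This routine recovers virus, although it has not been measured against unselected swabs, unfiltered fluid or tissues taken on the same day.

5. Keep the brain histology, and set aside brain for qPCR and viral staining. To learn whether virus lies within a lesion, you must examine that lesion in situ, because an isolate from a kidney or swab cannot place it there.

6. Word negative reports as "virus not isolated". Liver and kidney miss some infected snakes, and a brain that yields nothing has not been shown to be free of virus.

Book the first swabs for this week, and put liver and kidney on the culture request.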